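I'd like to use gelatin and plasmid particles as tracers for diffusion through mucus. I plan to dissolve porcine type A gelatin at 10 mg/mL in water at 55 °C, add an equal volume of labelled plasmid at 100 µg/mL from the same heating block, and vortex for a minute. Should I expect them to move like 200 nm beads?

Probably not. Your particles will form at a temperature chosen only to get one ingredient into solution. Heat changes the conformation of chains, and so can change what they build together.

For this pair, at your 100:1 ratio, hot mixing gives diameters around half a micrometre with a very broad spread, perhaps because gelatin needs its helices to pack tightly. Such particles would diffuse less than half as fast as your beads even in water, and you might blame adhesion to mucus for an effect of size.

Keep 55 °C for dissolving, but bring both solutions to 37 °C before adding the plasmid. That should give roughly 200–250 nm and a narrower distribution. To get closer to the beads, screen ratios from 20:1 to 100:1 and pick one slightly off charge neutrality. Size the labelled particles themselves, and cool the gelatin before mixing every batch.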